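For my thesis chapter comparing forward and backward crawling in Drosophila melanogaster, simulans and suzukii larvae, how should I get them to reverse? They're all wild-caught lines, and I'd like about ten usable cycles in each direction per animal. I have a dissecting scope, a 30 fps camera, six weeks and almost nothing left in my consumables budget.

Tie one filament of dental floss around the thorax and leave it on. Constriction induces bouts of roughly three to ten backward waves, giving you consecutive cycles to time.

Rinse feeding third instars, let them settle for two minutes and film forward crawling first. Then tie the loop, just indenting the body, and film on agar until you have ten cycles from straight bouts. Discard the initial flinch and count only complete head-to-tail waves. Your 30 fps is ample for cycle timing. The tie distorts the thorax, so measure the abdomen, and report the crawling as induced, since its speed may differ from spontaneous reversal.

If tying fails or you need thoracic movement, touch the head with an eyelash taped to a toothpick every 30 seconds or so, expecting one to a few strides. To stop turning, cast grooves in 2% agar around a straightened paperclip, about one larva wide, and keep them barely moist. Bright blue light on the head avoids contact, though your species may differ in sensitivity.

Spend the first week piloting five larvae per species, since tightness takes practice and simulans and suzukii may not respond like melanogaster. Then use one method throughout, aiming for 15 to 20 each and mixing species within days. Record attempts needed, normalise stride length to body length and average per animal. Also film some forward runs after a tail touch, to help separate the effect of direction from that of being startled.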